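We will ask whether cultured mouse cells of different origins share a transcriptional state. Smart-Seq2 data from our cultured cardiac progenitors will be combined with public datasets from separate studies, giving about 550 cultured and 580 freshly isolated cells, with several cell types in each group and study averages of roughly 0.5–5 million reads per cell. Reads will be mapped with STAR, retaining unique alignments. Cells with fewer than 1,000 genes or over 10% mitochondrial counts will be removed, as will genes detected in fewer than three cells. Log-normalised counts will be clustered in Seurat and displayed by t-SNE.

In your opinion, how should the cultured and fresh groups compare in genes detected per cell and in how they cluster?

Let's put read depth on the board first. A tenfold range sounds serious, but Smart-Seq2 gene detection is usually flattening by about half a million to a million reads. Extra depth adds mostly weakly expressed genes, so it could shift counts modestly but is unlikely to create the main clusters. We can check by downsampling to 0.5 million reads.

Next we consider study effects, since each dataset brings its own isolation and library preparation. These can produce separate islands, so a common culture state needs support from the same genes changing across independent studies and cell types. Meanwhile, culture has strong effects of its own: growing cells are generally larger, contain more RNA, and share proliferation, biosynthesis and adhesion programmes.

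We should therefore expect cultured cells to show more detected genes, probably by thousands, and to cluster largely apart from fresh cells, with both differences surviving downsampling. Cultured types should show shared expression while retaining some lineage and study subclusters, and fresh cells should divide mainly by tissue identity. We would judge that convergence from expression profiles and principal components, including after accounting for cell cycle, because distances between t-SNE islands don't measure similarity.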